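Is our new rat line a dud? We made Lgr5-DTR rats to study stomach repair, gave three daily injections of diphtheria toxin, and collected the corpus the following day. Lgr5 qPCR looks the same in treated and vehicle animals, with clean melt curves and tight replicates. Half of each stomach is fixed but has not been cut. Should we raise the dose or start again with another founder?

Cut those blocks first. In mouse corpus, this schedule can remove nearly all chief cells without lowering Lgr5, probably because gland and isthmus survivors increase expression. In situ hybridization is fooled too.

Immunostain for gastric intrinsic factor (GIF), confirming that it labels chief cells in your controls. Count matched, vertically cut glands and calculate depletion per rat as 1 − (GIF+ cells per gland ÷ vehicle mean). Near-complete loss, backed by histology, indicates success.

Mouse findings are sparse and inconsistent across labs, and rats may differ, so follow both markers over time.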